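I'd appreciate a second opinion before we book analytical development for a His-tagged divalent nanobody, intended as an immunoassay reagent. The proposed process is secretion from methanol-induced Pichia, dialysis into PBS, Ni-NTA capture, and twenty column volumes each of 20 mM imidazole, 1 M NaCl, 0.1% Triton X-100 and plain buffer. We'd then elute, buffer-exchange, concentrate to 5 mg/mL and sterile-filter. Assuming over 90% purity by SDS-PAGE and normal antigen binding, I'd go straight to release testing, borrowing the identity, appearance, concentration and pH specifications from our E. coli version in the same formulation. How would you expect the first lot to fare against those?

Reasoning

Concentration and pH are largely set by your final buffer exchange, and 5 mg/mL is modest for a nanobody, so those should transfer. Identity depends on the method. Pichia can leave extra residues after leader processing or add mannose, which would show by intact mass, although a binding or immunoblot identity test should pass.

Appearance needs more thought, because neither SDS-PAGE nor antigen binding tells you anything about it. Methanol-induced Pichia cultures often release yellow, green or brown material into the medium, and your secreted protein sits in that for days. The E. coli version never had that exposure, and I assume its specification says clear and colourless.

Would your process remove the colour? Dialysis should clear small, free pigments, and eighty column volumes of washing should remove material held loosely by charge or hydrophobic contact. But pigment bound tightly to the nanobody would stay with it on the resin, elute with it and be retained during buffer exchange. Sterile filtration would not help. An eluate that looks almost colourless could therefore become visibly tinted at 5 mg/mL while remaining pure on a gel and fully active. Such pigment could also absorb at 280 nm and inflate the apparent concentration.

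I would expect the lot to meet pH, nominal concentration and binding-based identity, with appearance the likeliest failure because of a yellow to brown tint. I am only moderately confident, since carryover depends on the protein and the culture. Before booking, take a small batch all the way to 5 mg/mL and compare it with the E. coli material by eye and absorbance spectrum, adding intact mass if that is your identity test. You can then decide whether you need pigment removal or a Pichia-specific specification.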